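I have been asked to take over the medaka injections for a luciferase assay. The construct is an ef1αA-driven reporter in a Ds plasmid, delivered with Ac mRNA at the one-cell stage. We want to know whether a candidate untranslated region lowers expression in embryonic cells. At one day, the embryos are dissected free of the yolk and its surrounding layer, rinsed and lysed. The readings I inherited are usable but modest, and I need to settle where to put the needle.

These readings come from luciferase made in whatever tissue reaches the tube. If we lysed whole eggs, protein made outside the embryo would count, and putting this plasmid and Ac mRNA into yolk would give about 3.5 times the activity, a benefit that β-actin plasmid and capped mRNA largely lack. But our tubes contain only dissected embryos, and material passes poorly into them from medaka yolk. I will therefore inject the cytoplasm as usual, turning each cell toward the needle, and process uninjected embryos alongside for background.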